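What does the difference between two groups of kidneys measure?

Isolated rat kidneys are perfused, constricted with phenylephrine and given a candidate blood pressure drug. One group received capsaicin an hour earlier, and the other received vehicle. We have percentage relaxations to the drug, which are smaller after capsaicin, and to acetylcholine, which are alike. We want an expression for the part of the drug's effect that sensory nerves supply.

One's first instinct is to calculate D = vehicle relaxation − capsaicin relaxation. Consider what each term contains.

Approximate the vehicle response as S + N + R, representing sensory nerves, endothelial nitric oxide (NO) and the rest. Capsaicin removes S, but the calcitonin gene-related peptide it liberates also removes a fraction f of N. Prostanoids may add P. The treated response is (1 − f)N + R + P, so

D = S + fN − P.

In rat mesentery, f can approach one within an hour. Acetylcholine conceals this because its prostanoid gain cancels its NO loss. The drug need not enjoy that compensation.

To recover S, eliminate N and P from both groups with 100 µM nitro-L-arginine (45 minutes or longer) and 10 µM indomethacin. At matched tone and timing, D now approximates S, though it misses nerves acting through NO.

The evidence is from a single laboratory, and kidneys need their own check. In companions, compare acetylcholine relaxation before and after capsaicin under indomethacin and 70 mM KCl, which disables hyperpolarization, and confirm that an NO donor still works.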